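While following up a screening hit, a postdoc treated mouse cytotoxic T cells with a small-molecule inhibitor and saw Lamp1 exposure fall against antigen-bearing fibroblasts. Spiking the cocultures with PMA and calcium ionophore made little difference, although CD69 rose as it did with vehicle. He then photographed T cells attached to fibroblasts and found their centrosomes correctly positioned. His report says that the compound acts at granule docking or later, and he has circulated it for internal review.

The report shows that bypassing early TCR signalling does not overcome the compound. It does not establish a docking defect, because drug-stimulated cells still need integrin-dependent contact to degranulate fully. Choosing attached cells for photography also discards the very cells that would reveal an adhesion failure.

Two additions matter most. He should compare compound and vehicle under PMA and ionophore both with and without fibroblasts, keeping an unstimulated baseline. Inhibition without fibroblasts would support his interpretation, provided vehicle cells respond convincingly. Inhibition confined to the extra Lamp1 that fibroblasts produce would suggest impaired contact. He should also quantify pairing across the whole population, using separately dyed cells at 1:1 and reporting the proportion of T cell events positive for both dyes.

Should either implicate contact, ICAM-1 adhesion and DNA tension probes can distinguish binding from pulling, although a separate role for force is less certain. Other groups' findings are not uniform, so he should test the integrin dependence of this coculture with blocking antibody, after checking the fibroblasts for ICAM-1.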